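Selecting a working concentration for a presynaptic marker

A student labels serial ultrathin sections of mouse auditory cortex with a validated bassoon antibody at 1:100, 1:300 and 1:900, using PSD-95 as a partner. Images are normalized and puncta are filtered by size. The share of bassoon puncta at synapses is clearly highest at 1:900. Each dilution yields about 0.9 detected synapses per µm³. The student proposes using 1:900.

Picking the cleanest-looking stain misleads when dilution removes synaptic and nonsynaptic puncta together, leaving a respectable synaptic share while real synapses go undetected. The sign of that loss is a falling number of synapses per unit volume.

Here that number is the same at every dilution and is plausible for excitatory synapses in neocortex. Using less antibody has cost no detectable coverage, so the ordinary choice is correct. The student should use 1:900, which gives the highest share of puncta at synapses and consumes the least reagent.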